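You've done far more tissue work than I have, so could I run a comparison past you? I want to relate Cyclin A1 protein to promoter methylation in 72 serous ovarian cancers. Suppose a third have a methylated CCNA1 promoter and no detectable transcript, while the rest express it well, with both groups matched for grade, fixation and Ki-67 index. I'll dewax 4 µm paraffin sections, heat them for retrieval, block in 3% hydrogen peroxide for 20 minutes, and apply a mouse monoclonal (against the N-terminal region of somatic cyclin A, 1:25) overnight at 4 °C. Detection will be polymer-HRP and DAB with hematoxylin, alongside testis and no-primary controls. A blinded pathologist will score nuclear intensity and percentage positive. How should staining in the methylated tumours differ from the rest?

"Somatic cyclin A" catches my eye, because that's Cyclin A2, encoded by CCNA2. Could the antibody still report A1? That's unlikely, since their N-terminal regions differ considerably, and any cross-reaction would sit on top of the A2 signal. So you'd get convincing nuclear staining of the wrong protein. Your controls wouldn't warn you, as testis contains A2 too, and omitting the primary only tests the detection system.

A2 follows proliferation, and your groups are matched for Ki-67, so I'd expect essentially the same staining in both, despite real CCNA1 silencing. Switch to an A1-specific antibody and validate it on a few transcript-positive and transcript-negative tumours before staining all 72.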